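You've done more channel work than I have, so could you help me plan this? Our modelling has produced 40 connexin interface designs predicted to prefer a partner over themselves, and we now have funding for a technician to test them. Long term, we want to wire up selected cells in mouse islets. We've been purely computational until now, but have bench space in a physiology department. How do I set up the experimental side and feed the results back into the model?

I'd have the technician screen docking by flow cytometry, and ask a physiology neighbour to confirm hits by dual patch clamp. Hire for cloning and cell culture, and spend two months getting known compatible and incompatible pairs to separate reliably.

Order the designs with green and red tags, transfect connexin-deficient HEK cells separately, then co-culture and score label exchange. Test each against itself, its partner, Cx36 (native to beta cells) and Cx43, using three independent transfections. Start with ten varied designs, so you can revise early.

Give the model expression, surface localisation and docking separately, including failures, or it will mistake poor trafficking for selectivity. Patch the best three to five pairs, since docking doesn't prove conduction, then try Cx36-knockout islets, where native coupling won't mask yours. If your neighbour records in Xenopus oocytes instead, retest any self-coupling in mammalian cells before marking a design as failed, since it may not carry over.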